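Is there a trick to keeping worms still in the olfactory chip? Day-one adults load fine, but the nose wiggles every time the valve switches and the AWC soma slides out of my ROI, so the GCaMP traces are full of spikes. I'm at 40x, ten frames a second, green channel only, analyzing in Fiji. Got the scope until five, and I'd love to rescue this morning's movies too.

Yes, paralyze them with about 1 mM levamisole or tetramisole in the loading buffer, and give them five to ten minutes before recording. Go to 2 mM if the nose still twitches. This is routine for AWC imaging, but use it in every group and keep those data separate from this morning's. Choose well-fed adults that fill the channel, with the nose just at the opening.

Because the movement follows the valve, check for a pressure jolt too. Flush out bubbles, level the reservoirs, tape down the tubing and keep the valve off the stage. Then switch between buffer and buffer. If a paralyzed worm still jumps, rebalance or reduce the flow, and if the channel walls move too, secure the chip. Spend twenty minutes on this, then collect until five, since the movies can wait.

In Fiji, crop a copy around the head and register it with StackReg in Translation mode, which needs TurboReg (both are on the BIG-EPFL update site). Draw a slightly generous ROI and subtract nearby background. If the head bends too much, use TrackMate with a spot diameter about the size of the soma and gap closing of a few frames, then export the intensities. AWC dims during odor and brightens on removal, so check that tracking holds through the dim stretch.

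Registration can't recover frames where the soma left focus. Mark those as missing rather than smoothing over them, and drop trials where they cover the response onset, using one rule for all groups. A spike lasting a frame or two is almost certainly motion, whereas real AWC responses last seconds. If focus remains a problem this afternoon, try 20x for its greater depth of field.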